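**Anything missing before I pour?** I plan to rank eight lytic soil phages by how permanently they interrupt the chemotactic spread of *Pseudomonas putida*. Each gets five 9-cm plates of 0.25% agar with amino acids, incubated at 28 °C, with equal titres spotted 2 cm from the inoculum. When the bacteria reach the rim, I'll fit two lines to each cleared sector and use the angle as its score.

**Best answer:** You're asking about permanence, but the size of the dish decides when you stop looking. That matters when the damage you measure also changes where the survivors go. An expanding population creates its gradient by using up attractant. Wherever it is wiped out, attractant lingers, and the adjoining front swings that way over many hours.

Each of your phages would leave such a reservoir between two healthy flanks. The angles could therefore credit all eight with lasting gaps that none maintains, and the early order needn't be the final one.

With *E. coli*, straight diverging edges can curl together after about 15 cm, leaving just a thread of infection moving with the front. I can't say whether or where *P. putida* does this, so check before committing to the screen.

Passage the host from its leading edge until its speed stabilises. Start it near the corner of a 24-cm plate, keep your 2-cm spacing, and add mineral oil. Film for about 48 hours, or longer for a slow front. Subtract successive images so that later lysis behind the front isn't counted as an open gap. If the gaps shrink, drop the angle, and score closure distance and final width instead.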